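Loosely attached material can move whenever we rinse or pull on it, and we then measure a surface that has changed. Take an array of dried spots, each delivering a different gene to the cells that settle there. Rinse it to tidy it up, and more genes can appear on the wrong spots, possibly because the liquid carries vector or cells across.

Now try a problem from anatomy.

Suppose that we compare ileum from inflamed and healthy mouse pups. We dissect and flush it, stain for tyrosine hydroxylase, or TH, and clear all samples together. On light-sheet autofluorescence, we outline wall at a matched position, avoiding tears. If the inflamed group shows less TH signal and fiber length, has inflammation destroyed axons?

Notice that we wash and tug a stack of layers, any of which might shift, and never confirm what remains. Our handling stands in for the rinse, and the outer muscle for the printed material. Here, though, the error is a loss. When muscle peels, the myenteric plexus goes too, and both measurements fall. If inflamed gut happened to peel more, we would mistake damage for disease.

So we can't yet say. Peeling can escape the eye and barely show in micrographs, which means that you must first inspect a 3D surface reconstruction, blinded to group. Accept only wall with complete myenteric and submucosal plexuses. Then switch on TH and trim off the bright incoming bundles, which an autofluorescence outline can retain. Measure intensity and fiber length within that same region.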